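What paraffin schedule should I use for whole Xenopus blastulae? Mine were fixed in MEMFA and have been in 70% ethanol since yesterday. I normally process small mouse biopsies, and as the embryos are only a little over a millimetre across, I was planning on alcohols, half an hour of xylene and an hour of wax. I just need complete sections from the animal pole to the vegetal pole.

Blastulae are packed with yolk, which calls for much longer clearing than their size suggests. After an hour each in absolute ethanol and absolute isopropanol, leave them in pure xylene for 12–16 hours. Then infiltrate with paraffin for one hour at 65°C and embed. Although long xylene exposure is known for making tissue brittle, it is reported to help these embryos cut better. Yolk may release alcohol slowly, so that half an hour leaves enough to exclude wax. That explanation is untested and the evidence is qualitative, so cut a few spares first.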